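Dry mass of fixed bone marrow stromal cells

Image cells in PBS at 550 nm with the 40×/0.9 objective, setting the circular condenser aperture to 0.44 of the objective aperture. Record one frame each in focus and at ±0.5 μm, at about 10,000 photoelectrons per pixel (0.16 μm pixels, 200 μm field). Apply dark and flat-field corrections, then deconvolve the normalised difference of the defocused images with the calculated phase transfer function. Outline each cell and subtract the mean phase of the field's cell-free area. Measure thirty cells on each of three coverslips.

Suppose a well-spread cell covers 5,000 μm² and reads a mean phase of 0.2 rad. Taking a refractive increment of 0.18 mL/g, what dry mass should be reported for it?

The conversion is mass = wavelength × mean phase × area / (2π × refractive increment). With 0.55 µm, 0.2 rad, 5,000 µm² and 0.18 µm³/pg, it gives about 490 pg. Its worth depends on how well that 0.2 rad is known.

PBS has nearly the refractive index of water, and flat glass adds only a removable offset. Fixation can add or extract some material, so the result describes the fixed cell, but this should be a modest effect.

The larger concern is that defocus contrast responds to phase curvature, and a cell about 80 µm across has very little at its overall scale. With this circular, underfilled aperture, low-frequency transfer falls as frequency squared. At a 200 µm period, the normalised difference is only about 0.0001 per radian. Shot noise in that difference is 1.4% per pixel, or about 0.00001 per Fourier component across the 1,250 × 1,250 pixel field. Each of the lowest components therefore acquires roughly 0.13 rad of noise. Together they make smooth false hills and hollows, leaving roughly 0.2 to 0.3 rad of error in the cell's mean relative to background, depending on boundary handling.

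That error is as large as the reading. Flat-fielding cannot remove shot noise, and subtracting the cell-free mean removes only a constant. Regularisation strong enough to flatten these patterns would also remove the cell's broad phase and bias its mass downward. Averaging ninety cells could improve an unregularised population mean, but would not rescue individual values.

The nominal 490 pg should therefore not be reported as a reliable mass for this cell, since its uncertainty is roughly 100%. Adding planes at about ±10 µm for the low frequencies would cut this noise roughly twentyfold, with the close planes retained for detail. Cell-sized outlines on reconstructed blank fields would then establish the remaining error.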